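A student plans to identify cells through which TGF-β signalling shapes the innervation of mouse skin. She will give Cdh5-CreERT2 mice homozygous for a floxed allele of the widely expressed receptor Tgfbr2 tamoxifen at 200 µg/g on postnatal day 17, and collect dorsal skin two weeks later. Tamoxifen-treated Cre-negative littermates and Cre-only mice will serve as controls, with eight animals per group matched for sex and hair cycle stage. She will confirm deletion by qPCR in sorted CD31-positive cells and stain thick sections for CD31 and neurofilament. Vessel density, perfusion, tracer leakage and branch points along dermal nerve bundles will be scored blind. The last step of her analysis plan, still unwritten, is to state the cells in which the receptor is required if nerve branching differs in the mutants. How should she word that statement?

A conditional knockout locates a requirement in whichever cells lose the gene. It is tempting to write "endothelial cells" because the driver is Cdh5, so we need to ask whether this experiment confines deletion to them.

Several other explanations are already covered. Treated littermates account for tamoxifen itself, Cre-only mice given the same treatment account for recombinase toxicity, and matching hair cycle stage removes a major source of variation in skin innervation. The vascular measurements will help reveal whether nerves might be responding to poor perfusion or leakage. None of these tells us where Cre acted.

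Now consider the 200 µg/g of tamoxifen, which is a substantial dose. Endothelial cells make plenty of CreERT2, so their deletion should approach completion as the dose rises. Beyond that point, extra tamoxifen mainly increases recombination in cells that express the driver weakly. Some blood lineage cells are candidates. More troubling here are the perineurial cells that wrap nerve bundles, since these barrier cells can express VE-cadherin, the product of Cdh5. Tgfbr2 is widely expressed, and losing it in the nerve sheath could plausibly alter branching without any involvement of vessels. This is a risk, and we cannot tell its size from the design.

Would her qPCR detect it? It would confirm deletion in CD31-positive cells, including both blood and lymphatic endothelium, but sheath cells would be in the fraction she discards. Nor would CD31 and neurofilament staining show which cells had recombined. Even finding abnormal vessels beside abnormal nerves would leave open two independent effects.

The useful precaution is therefore to map a Cre reporter under the same dose and timing, looking closely at dermal nerves with endothelial, perineurial, Schwann cell and leukocyte markers. Labelling confined to endothelium would justify a narrower claim. Until then, she can be confident in writing: "Normal branching of dermal nerves between postnatal days 17 and 31 requires Tgfbr2 in cells recombined by Cdh5-CreERT2 under this tamoxifen regimen. These include endothelial cells, but a requirement in other targeted cells, particularly those of the nerve sheath, has not been excluded."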